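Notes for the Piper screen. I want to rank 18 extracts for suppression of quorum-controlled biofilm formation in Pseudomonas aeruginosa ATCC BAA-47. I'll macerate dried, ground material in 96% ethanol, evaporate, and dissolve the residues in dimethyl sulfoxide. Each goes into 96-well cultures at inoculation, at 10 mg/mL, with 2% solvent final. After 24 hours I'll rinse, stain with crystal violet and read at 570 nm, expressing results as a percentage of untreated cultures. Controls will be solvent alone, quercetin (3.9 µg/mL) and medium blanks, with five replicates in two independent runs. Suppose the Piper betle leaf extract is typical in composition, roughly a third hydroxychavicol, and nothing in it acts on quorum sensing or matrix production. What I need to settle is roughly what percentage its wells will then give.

Follow the hydroxychavicol into the well. At a third of 10 mg/mL, you have about 3.3 mg/mL, or 22 mM, of a membrane-damaging, redox-active catechol. P. aeruginosa is relatively tolerant, but inhibitory concentrations are roughly in the range of a few tenths to one or two mg/mL. Even allowing for some precipitation and oxidation, you are probably above that. Because it goes in at inoculation, few cells will grow or attach, and the rinse removes the rest. Crystal violet cannot distinguish this from specific biofilm suppression, and neither your solvent nor your quercetin control will reveal it.

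Some extract could also stay behind. Resin and oxidized phenolics can coat the plastic and bind dye, which medium blanks would miss. That could lift the reading, but it is unlikely to replace the signal of a full biofilm.

Expect the betle wells to read near blank, roughly 0–10% of untreated, or somewhat higher if deposits stain. It will look like a top hit despite having no effect on quorum sensing or matrix production. Determine each extract's minimum inhibitory concentration, then rank at dilutions that leave growth intact, probably tenfold or more lower for betle. Include cell-free extract blanks, check growth by viable counts because colour distorts turbidity, and confirm hits with a quorum-sensing reporter.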